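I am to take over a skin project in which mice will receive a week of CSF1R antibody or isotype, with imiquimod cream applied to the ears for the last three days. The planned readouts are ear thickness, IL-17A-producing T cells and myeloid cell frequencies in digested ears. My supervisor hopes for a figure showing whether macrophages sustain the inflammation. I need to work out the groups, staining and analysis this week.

The figure depends on what the antibody actually removes. In mouse tongues with acute candidiasis, four days of blockade depletes Langerin⁺ dendritic cells, yet total Langerin⁻ macrophage-like cells show no clear decrease. Ears contain plenty of Langerin⁺ cells, so a thinner ear would not automatically implicate macrophages. With a new tissue and a longer course, I have to establish the pattern of loss myself.

I'll begin with four groups, giving antibody or isotype to mice with or without imiquimod. The main comparison is between the two imiquimod groups, because inflammation can shift these populations by itself. The other pair shows what happens to residents without a large influx.

Next, I'll digest whole ears identically, making sure that I recover epidermis as well as dermis. Frequencies won't do, since losing one population inflates the others. I'll add beads and calculate cells per ear as gated events multiplied by beads added, divided by beads acquired and by the fraction of the digest stained.

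For gating, I'll take live CD45⁺CD11c⁺MHCII⁺ cells and plot Langerin against CD11b. Many dermal macrophages lie outside that gate, so I'll count the remaining CD11b⁺ cells too, excluding granulocytes. I won't let CD64 alone define a macrophage, because Langerin⁺ dendritic cells in uninfected tongue are CD64-high.

Then I'll break each Langerin⁻ subset into Ly6C⁺CCR2⁺ newcomers and Ly6C⁻CCR2⁻ likely residents. A flat total could hide one replacing the other. Newcomers can also lose those markers, so I'll read the resident result alongside the uninflamed pair.

Last, I'll compare each population separately and let that determine the figure's claim. If residents fall and Langerin⁺ cells hold, macrophages become the lead to follow. If both fall, I'll present broad depletion. If only Langerin⁺ cells fall, I'll present a selective loss among the cells counted. For either of those last two outcomes, I'll schedule a Langerin-specific depletion to test their role in the swelling.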